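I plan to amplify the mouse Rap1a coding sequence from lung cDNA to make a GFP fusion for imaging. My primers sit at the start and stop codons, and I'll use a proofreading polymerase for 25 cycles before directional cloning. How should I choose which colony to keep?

Most people would worry about polymerase errors, but proofreading should make those rare in so short an insert. My concern is that your primers collect anything with matching ends, and close relatives of equal size pass as a single product. In template-switching assays, a reverse transcriptase can jump to the wrong template yet make a band of the right length, which gets counted as the intended switch.

Your unintended templates are transcripts of Rap1a's two retrocopies, spliced messages reinserted into the genome. Their encoded proteins differ from Rap1a by just one and three amino acids, so you could image the wrong protein.

These copies give full-sized RT-PCR products even in true knockouts with clean no-RT controls, so insert size cannot choose your colony. Search the genome with the spliced mRNA first, and align the intronless hits with the parent. Sequence several complete inserts and compare each with every locus. Don't excuse a substitution as a strain difference. Keep a clone that matches the parent at every distinguishing base.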